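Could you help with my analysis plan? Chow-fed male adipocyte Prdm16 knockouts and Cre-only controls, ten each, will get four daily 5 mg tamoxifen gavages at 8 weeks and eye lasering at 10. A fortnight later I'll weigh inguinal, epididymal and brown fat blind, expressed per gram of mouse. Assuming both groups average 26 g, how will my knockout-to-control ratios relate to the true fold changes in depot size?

Each normalized value is depot mass divided by body mass. The knockout-to-control ratio is therefore approximately the fold change in depot mass multiplied by control body mass over knockout body mass. Normalization would distort the comparison if genotype shifted body weight, since knockouts that were 10% heavier would have ratios about 9% too low. Here the factor is 26/26, or one. The depots' own contribution to body weight is already included in those totals.

Averaging individual ratios is not quite the same as dividing group means. However, with body weights varying by roughly 5% to 10%, the discrepancy should be around a percent or less and largely shared between groups, far below the usual variation in fat pad weight.

Tamoxifen at this dose can cause transient fat loss followed by regrowth, so depots at 12 weeks may differ from those of untreated mice. Both groups receive the same dose, carry Cre and undergo lasering, and a shared proportional change cancels. This defines the conditions under which the genotype effect is measured without biasing the normalization.

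The ratios should thus match the true fold changes in depot wet mass essentially one for one, within sampling and dissection error. For example, inguinal pads of 300 mg and 250 mg become 11.5 and 9.6 mg/g, giving 1.20 either way. The plan needs no correction, and the result can be reported for each depot as the fold change about four weeks after induction.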